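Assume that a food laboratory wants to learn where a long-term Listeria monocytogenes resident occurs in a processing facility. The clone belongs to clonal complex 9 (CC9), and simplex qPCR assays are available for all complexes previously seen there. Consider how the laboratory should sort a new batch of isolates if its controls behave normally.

1. Does a negative CC9 reaction exclude an isolate?

No. Near-identical clone members can differ in carrying the target gene, lmo1118, and those without it test negative.

2. Which signals justify an assignment?

Only clear positives do. Other complexes can pass Ct ≤ 25, so begin with a local cutoff of Ct < 18.

3. What should happen to the other isolates?

Test them for the facility's other complexes and check the remainder by prs/plcA species qPCR. Sequence all unassigned L. monocytogenes, keeping each as a candidate until its genome places it.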